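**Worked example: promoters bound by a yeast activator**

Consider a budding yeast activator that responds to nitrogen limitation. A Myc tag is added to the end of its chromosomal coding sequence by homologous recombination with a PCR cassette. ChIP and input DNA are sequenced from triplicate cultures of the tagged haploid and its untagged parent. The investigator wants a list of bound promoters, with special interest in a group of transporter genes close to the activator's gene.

The way a strain was built determines whether any region needs special handling. When a tagged factor is supplied on a large genomic clone that the control lacks, reads from the clone accumulate at its source locus. Doubtful peaks can then gather across that span even after controls are applied, most likely because of the higher copy number. In such strains the span is excluded, and peaks are recovered singly on independent evidence such as a convincing motif.

Here the cassette modifies the one existing copy of the gene. The activator and the nearby transporter genes are present once in each strain, so the standard procedure applies throughout the genome.

Align the reads and call peaks for each culture against its input. Retain reproducible peaks that are enriched over the untagged parent, which helps remove the nonspecific signal common at highly transcribed yeast genes. Assign these peaks to promoters, search for a motif and test functional enrichment. A transporter promoter that passes these criteria belongs on the list and needs no further proof than any other.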